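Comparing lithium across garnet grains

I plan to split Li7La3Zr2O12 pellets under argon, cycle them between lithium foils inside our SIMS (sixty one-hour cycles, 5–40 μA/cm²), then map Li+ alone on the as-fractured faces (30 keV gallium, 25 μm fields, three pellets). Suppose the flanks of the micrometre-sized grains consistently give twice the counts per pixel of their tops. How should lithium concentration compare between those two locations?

To turn a count ratio into a concentration ratio, I need the sputter yield, ionisation probability and collection efficiency to cancel between the two locations. The beam and nominal material are the same, but tops and flanks differ, by definition, in their tilt.

How much could tilt contribute? At oblique incidence, 30 keV gallium deposits more energy near the surface and ejects more material. As a rough estimate, yield rises at least as the inverse cosine of the incidence angle until near grazing, so a flank at 45–60° can give about twice the yield of a top facing the beam. Such slopes are ordinary on fractured, micrometre-sized grains. Tilt also changes the local extraction field and shadowing, which can push collection either way. Geometry is therefore large enough to explain the entire contrast, and it would repeat in all three pellets. With Li+ alone, I have no matrix signal against which to check it.

Could cycling really have enriched the flanks? Lithium can deposit at grain boundaries and exposed surfaces, but garnet already holds roughly 40 mol/L of lithium, against about 77 mol/L in the metal. A true doubling would need something close to pure lithium, whose ion yield would differ from the oxide's anyway. Even a real deposit would not make counts proportional to concentration.

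My likeliest reading is that lithium concentration is about the same on flanks and tops, with the twofold contrast arising mainly from topography, although these maps cannot exclude a real difference. I would map the same fields before cycling, record Zr or La signals alongside lithium, and tilt or rotate the sample to see whether brightness follows orientation. Only a lithium-to-matrix ratio that rises with cycling at matched slopes, or on a flat face prepared without air exposure, would persuade me of enrichment.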